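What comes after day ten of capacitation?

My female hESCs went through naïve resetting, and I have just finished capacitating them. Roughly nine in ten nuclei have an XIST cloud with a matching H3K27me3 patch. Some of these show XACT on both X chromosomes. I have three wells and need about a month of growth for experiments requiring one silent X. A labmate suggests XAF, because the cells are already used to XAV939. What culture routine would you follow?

Best answer: Put them in E8. Staying on the Wnt inhibitor in XAF does not safeguard silencing. By three weeks, expect something like a quarter of cells to have eroded in XAF, against a tenth in E8, with XIST disappearing from XAF cultures later. Nobody knows which ingredient is responsible.

First set aside frozen cells, RNA and fixed coverslips. Plate on Geltrex in 5% oxygen and replace the E8 daily. Split with 0.5 mM EDTA or TrypLE, giving 10 µM ROCK inhibitor for 24 hours. Check XIST against your starting RNA every few splits, and redo the three-marker staining around week three and at harvest.

Your double-XACT nuclei count as inactivated while they have the cloud and patch, because XACT can remain on a freshly silenced X. The eroded ones will have biallelic XACT with neither feature. If those keep accumulating, thaw a vial.

Finish promptly, as prolonged E8 culture also erodes. This advice rests on limited evidence, which you can test by growing one well in XAF alongside.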